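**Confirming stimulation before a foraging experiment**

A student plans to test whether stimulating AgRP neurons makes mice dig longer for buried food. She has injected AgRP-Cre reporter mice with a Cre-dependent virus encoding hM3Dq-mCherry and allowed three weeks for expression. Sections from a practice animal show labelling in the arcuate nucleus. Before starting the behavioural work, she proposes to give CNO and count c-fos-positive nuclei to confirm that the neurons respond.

The right marker depends on the receptor's coupling. In AgRP neurons, c-fos can mislead when the receptor signals through Gs, which can phosphorylate CREB and promote feeding without detectable c-fos induction. This student's receptor, hM3Dq, signals through Gq. It depolarizes these neurons and induces c-fos strongly, so she should proceed as proposed.

She should first assign receptor-expressing mice at random to CNO or saline. A further group of reporter-only mice receives CNO to reveal any effects of the drug alone. All animals should be freely fed and tested early in the light phase, when AgRP activity is low. Several days of prior handling will reduce the stress of injection.

On the test day, she gives 1 mg/kg CNO intraperitoneally, or an equal volume of saline, and perfuses two hours later. She stains matched arcuate sections for c-fos and confirms receptor expression by immunostaining its tag, making sure that the tag can be distinguished from the reporter. Every staining batch should contain all groups.

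Working from coded images, she calculates 100 × (reporter cells containing c-fos) / (all reporter cells) for each mouse. She then compares groups with the mouse as the unit of analysis and reports the differences with confidence intervals. A working receptor should raise the score by tens of percentage points over both controls.

To choose the group size, she takes the expected c-fos difference, Δ, and between-mouse standard deviation, σ, from a pilot or comparable Gq work. About 16(σ/Δ)² + 1 mice per group gives 80% power at two-sided α = 0.05.

A clear increase is sufficient to begin the foraging tests. If c-fos stays flat, she has good reason to check the targeting, drug solution and antibody.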